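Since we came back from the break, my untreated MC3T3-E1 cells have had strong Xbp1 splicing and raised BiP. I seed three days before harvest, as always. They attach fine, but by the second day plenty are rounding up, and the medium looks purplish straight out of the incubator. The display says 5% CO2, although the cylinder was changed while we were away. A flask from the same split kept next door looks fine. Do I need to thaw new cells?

Probably not. Purple medium straight from the incubator means it is too alkaline, almost certainly from low CO2, and that could explain both the rounding and the stress response. The healthy flask next door suggests your stock is fine.

Start with the new cylinder. Check that it really is CO2, that it has pressure, that the valves are open and that the regulator is set to the incubator's specified inlet pressure. Test the connections with soapy water. A steady 5% display despite purple medium suggests the sensor is also wrong, so measure the chamber with an independent CO2 analyser or Fyrite and recalibrate. Refill the water pan first, since low humidity can skew thermal conductivity sensors and concentrates your medium.

Without an analyser, leave a cell-free dish of the same medium in each incubator overnight and compare them immediately on removal. If only yours turns purple, it's the incubator. If both do, try fresh medium and check that its bicarbonate suits 5% CO2. If neither does, look for tightly closed unvented caps on your cultures.

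Meanwhile, expand the healthy flask next door and set aside the data collected since the break. Once the incubator is fixed, seed from that flask and confirm that splicing and BiP are back to baseline. Test for mycoplasma and thaw a new vial only if they stay high.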